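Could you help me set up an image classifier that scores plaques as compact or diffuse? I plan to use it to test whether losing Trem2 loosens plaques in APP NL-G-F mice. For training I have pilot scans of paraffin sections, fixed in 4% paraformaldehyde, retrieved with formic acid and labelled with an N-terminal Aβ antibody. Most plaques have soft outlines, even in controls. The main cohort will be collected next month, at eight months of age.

Hold off on annotation. In these mice, paraformaldehyde followed by formic acid can itself produce soft outlines. Your classifier could learn that artefact, and controls that already look diffuse could mask any loosening.

1. Perfuse next month's cohort with PBS and immediately immerse the brains for one day in Davidson's fluid, which gives solid plaques in this line. Mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Start with twenty tissue volumes at room temperature.
2. For a few mice of each genotype, put one hemisphere in paraformaldehyde instead.
3. Embed in paraffin, cut at about 6 µm, dewax and apply 98% formic acid for four minutes.
4. Use your N-terminal antibody and also double-label Aβ38 and Aβ42. Aβ42 alone changes too little to reveal the problem.
5. Compare paired hemispheres at identical settings, and check cores with thioflavin S on adjacent sections without formic acid.

Then train and test on Davidson's tissue, and do not credit Trem2 loss with features that change with fixative. The evidence for this effect is qualitative, so let your own pairs show how much it shifts the scores.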